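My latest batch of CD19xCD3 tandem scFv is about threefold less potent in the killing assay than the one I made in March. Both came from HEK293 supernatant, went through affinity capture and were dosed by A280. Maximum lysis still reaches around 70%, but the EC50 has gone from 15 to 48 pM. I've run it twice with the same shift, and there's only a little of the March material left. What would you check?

I'd check monomer content by analytical size exclusion first. A280 counts all protein, and a shifted EC50 with preserved maximum lysis fits less active material per dose. Compare both batches if you can, because dimers can increase apparent potency and March may be the unusual one.

1. Aggregate or contaminant levels may differ. Check a reduced and non-reduced gel alongside the trace, then isolate monomer on Superdex 200 and dose from that. If you used Protein L on medium with bovine serum, especially adult, bovine IgG and kappa chains can inflate A280. Protein G removes most of the IgG as your product flows through, but kappa dimers can coelute with monomer, so look for a 50 kDa band that drops to 25 kDa on reduction.
2. The assay may have shifted, unless you tested both batches together. T cell donors alone can cause threefold differences, so use one plate with the same donor, targets and effector ratio.
3. The delivered dose may be wrong. Reblank against the exact buffer, check for scatter at 320 nm, and dilute in medium containing serum or 0.1% BSA to limit adsorption.
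4. Some monomer may be inactive. Compare flow binding titrations on CD19-positive cells and Jurkats. If either arm is weaker, make a fresh batch with an earlier harvest and immediate neutralisation of any acid eluate.

Reserve March material for the side-by-side assay first, since a picomolar titration needs well under a microgram, and freeze the remainder in single-use aliquots. If the curves overlap, the new batch is fine. For future batches, include the monomer polish routinely and report potency relative to one reference lot.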